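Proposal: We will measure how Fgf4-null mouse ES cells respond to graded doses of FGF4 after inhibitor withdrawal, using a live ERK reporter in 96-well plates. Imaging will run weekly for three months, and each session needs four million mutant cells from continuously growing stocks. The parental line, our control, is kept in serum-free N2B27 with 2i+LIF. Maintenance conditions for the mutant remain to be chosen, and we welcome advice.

Review: The tempting choice is to copy the parent's conditions, reasoning that a drug in the medium already blocks the pathway that the mutant cannot trigger. That equates two different ways of losing a signal, and extends the assumption over months. Where the two are not equivalent, cultures can look satisfactory at first and fall steadily behind later.

For you, that would mean early sessions going well and later ones running short of mutant cells, with the clone probably taking the blame. Fgf4-null cells can proliferate severely more slowly during long-term culture in serum-free 2i+LIF, even under MEK inhibition. This rests on practical experience in one background, and its cause has not been identified.

Please specify maintenance on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum, beginning at the thaw. Count at every passage and size the weekly expansion from recent counts, since the mutant may still trail its parent.

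Serum carries signals that could obscure your dose response. For each session, therefore, move the cells you need into serum-free 2i+LIF at least one day beforehand, and give the parental controls the same serum exposure and withdrawal.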